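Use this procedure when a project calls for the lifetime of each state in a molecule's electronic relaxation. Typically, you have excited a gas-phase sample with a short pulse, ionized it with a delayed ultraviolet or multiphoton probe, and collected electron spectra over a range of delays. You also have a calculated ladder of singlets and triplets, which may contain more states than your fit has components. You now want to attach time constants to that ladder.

Establish that each state is detectable before interpreting its absence. A slow intermediate can be invisible to the probe, leaving a good fit that makes the cascade too fast. The first three steps matter most.

1. Compute the leading configuration of every state, handling triplets separately. Mark any triplet that lacks a low-lying singlet of the same configuration, because the singlet signals do not demonstrate sensitivity to it.
2. Find each correlated cation state by taking away the excited electron, since ionization tends to preserve the hole. Calculate electron kinetic energy ≈ total probe energy − (correlated cation energy − excited-state energy), using the excited state's geometry for both. A negative or barely positive value signals a possible blind spot.
3. Plan extreme-ultraviolet probing for suspect states and inspect high binding energies, where deep holes appear. Closer delay spacing cannot open a closed channel.
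4. Obtain a non-ionizing measurement at the same pump wavelength, ideally before beam time. Broadband transient absorption in an alkane approximates early gas-phase behavior. Set the magic angle, subtract the solvent signal and correct the chirp, so that rotation and optical artifacts do not pass for kinetics. Cover the first several picoseconds densely in both experiments.
5. Fit individual spectral regions to a sequential model convolved with the instrument response. Paired decay and growth support transfer, and calculated excited-state absorptions help identify the product.
6. Compare the techniques. An intermediate that builds up cannot be emptying too quickly to see. Repeat in another solvent and seek gas-phase support, because vibrational cooling can produce similar changes.
7. Label each lifetime with its medium. Solvents can shift lifetimes substantially, sometimes by an order of magnitude.
8. State the interpretation cautiously. Evidence that deep holes explain missing steps is still indirect, so test it with ionization calculations or the higher-energy probe. If all the correlated cation states are easily reached, consider rapid decay or overlapping spectra instead.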